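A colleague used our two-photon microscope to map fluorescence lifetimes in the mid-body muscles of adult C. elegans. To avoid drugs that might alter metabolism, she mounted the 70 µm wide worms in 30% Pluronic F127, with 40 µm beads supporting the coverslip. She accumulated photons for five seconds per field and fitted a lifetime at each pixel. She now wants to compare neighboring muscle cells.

These maps probably mix photons from different places in the animal, so I recommend repeating them with a narrower gap. Compression equals 1 − (bead diameter / uncompressed worm diameter), which makes hers about 0.43, short of the 0.5–0.6 target. Such a mount cuts five-second movement from roughly 120 µm in uncompressed gel to roughly 24 µm. That can still carry a cell boundary across many pixels, whichever microscope collects the light.

She should mix uniform 30 µm polystyrene beads into cold F127 and press until the coverslip sits on one layer of them. This leaves the worms slightly under half their original thickness, adding enough friction to bring mid-body motion down to 1–2 µm once the gel sets. She should keep the gel, since buffer allows several times more movement, and avoid 15 µm beads, which burst adults.

Not every lab gets the same result, so she should first track landmarks in several worms and register frames if needed. Ten-minute sessions are well tolerated, although she should check recovery against unmounted animals, and normal movement afterward does not prove that metabolism was unaffected.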